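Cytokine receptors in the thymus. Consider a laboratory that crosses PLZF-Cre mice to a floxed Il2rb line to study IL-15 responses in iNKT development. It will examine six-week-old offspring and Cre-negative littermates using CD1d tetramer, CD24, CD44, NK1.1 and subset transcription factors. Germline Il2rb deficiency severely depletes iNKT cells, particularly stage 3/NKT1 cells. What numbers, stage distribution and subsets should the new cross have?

Expect all three to be close to control values. Although PLZF appears soon after positive selection, excision is rare at stage 0, accumulates through stages 1 to 3, and stays incomplete. Even deleted cells retain some IL-2Rβ (CD122) and mature normally. A prediction must therefore follow the timing of protein loss, which is established as follows.

1. Measure the deleted fraction at each stage in a pilot. A reporter built into the floxed allele is best, and genotyping sorted cells is the alternative.
2. Measure CD122 fluorescence at each stage and calculate (deleted − background) / (stage-matched control − background). This is the decisive step. Predict germline-like depletion only if most cells lose the protein before they require it.
3. Compare deleted and undeleted cells in the same thymus. A deleted fraction that rises with maturation suggests ongoing, tolerated excision. One that falls suggests selection for escapees.
4. Examine a downstream target. Expect lower Bcl-2 in deleted cells without cell loss, possibly because Bcl-xL sustains them. Cytokine-induced STAT5 phosphorylation can test remaining signalling directly.
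5. Include germline knockouts aged four to six weeks to limit confounding by autoimmunity, and confirm that conventional thymocyte development is intact. Count cells, because all three subsets fall in number even though NKT2 and NKT17 percentages rise. CD4-Cre offers earlier deletion, but needs validation and also affects regulatory T cells.

Timing also matters when adding signal, since premature CD122 expression or constitutively active STAT5 reduces iNKT cells.

A normal result establishes tolerance of the loss achieved. While receptor persists, residual signalling cannot be separated from a requirement that has passed, and the germline defect alone does not establish a cell-intrinsic role. These expectations derive from one driver and one allele. Readily excised alleles, short-lived proteins and genes needed continuously by mature cells may give strong PLZF-Cre phenotypes.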